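When you test CAR T cells against an antigen that also sits on virus particles, cytokines in an infected coculture can have two triggers: infected cells and free virus. Mouse T cells carrying the M11 CAR against murine cytomegalovirus glycoprotein B make IFN-γ and TNF-α in response to purified virions with no target cells present, and make more as the virion dose rises. Reading a cytokine rise across infection doses as proof of infected-cell recognition therefore claims too much.

The response without targets occurs because glycoprotein B on the particles triggers the CAR. Higher infection doses give both more viral DNA in the supernatant and more cytokine from cocultured M11 cells, so free virions probably contribute to the rise. Their share is unknown, and most of the rise could come from more infected cells displaying more antigen. Uninfected targets, irrelevant CARs and non-transduced T cells cannot separate these triggers, since they would stay negative either way.

Add wells without target cells. Incubate 50,000 T cells for 24 hours with medium or purified virions at a multiplicity of infection of 0.5–8. Compare specific-CAR, irrelevant-CAR and non-transduced cells, using 1 μg/mL anti-CD3 and anti-CD28 as the positive control. A virion response confined to the specific CAR shows that cell-free antigen is enough to activate it. To check whether your own cultures release enough, also put the T cells in cell-free supernatant from infected and uninfected targets, collected over the same interval as the coculture. A negative result does not exclude activation by virions concentrated near infected cells.

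Support cell recognition separately. Stain infected cells for surface antigen, test virus-free antigen-expressing targets, and measure specific lysis of infected cells, for example as release of virus-encoded luciferase after six hours. Of these, only lysis tests the CAR against infected cells. A CAR can recognise both virions and cells, and all three readouts support cell recognition by M11. Luciferase release can miss an active CAR, however, so a negative result does not exclude recognition.

Virion activation holds for this mouse CAR in vitro. Check first with other CARs, other viruses or human T cells, and don't assume that it helps or harms in vivo. Coculture cytokines with the usual controls remain appropriate when the targets are virus-free, when the antigen is absent from particles, or when you claim only a response to the infected culture as a whole.

If virions activate your CAR, or you have not tested them, report coculture cytokines as a response to infected cells, free virus or both. Claim infected-cell recognition only with separate support, such as surface staining together with specific lysis.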